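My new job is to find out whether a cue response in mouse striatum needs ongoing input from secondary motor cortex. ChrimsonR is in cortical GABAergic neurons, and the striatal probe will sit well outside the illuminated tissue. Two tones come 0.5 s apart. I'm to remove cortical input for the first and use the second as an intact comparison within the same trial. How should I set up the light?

Light artifacts on the probe are the obvious worry, but it will be out of the beam.

I'm less comfortable with a control measurement taken so soon after a manipulation. It only counts as a control if the system has recovered, and networks can remain suppressed long after their channels and synapses ought to have reset. If my cortex is still quiet at the second tone, both responses will lack its input. They'll look alike, and I could wrongly decide that the striatum doesn't need cortex.

So I won't copy 40 Hz from a channelrhodopsin-2 protocol or calculate a rate from decay constants. With ChrimsonR in these cells, about 10 Hz can give full silencing, and faster trains can leave a tail of inhibition that nobody has explained. I'll start with 2 ms pulses of 635 nm light, at 2 mW from the patch cable tip, and record in awake cortex at 5, 10, 20 and 40 Hz. I want the lowest rate that almost abolishes firing during the first tone, with firing back at baseline before the second.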